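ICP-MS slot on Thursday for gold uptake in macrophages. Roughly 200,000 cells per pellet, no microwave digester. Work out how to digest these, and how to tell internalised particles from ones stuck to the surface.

Use aqua regia in a heating block; pellets this small don't need a microwave. Count the cells first, then add 100 µL concentrated nitric acid and 300 µL hydrochloric acid, both trace-metal grade, in polypropylene tubes. Work in a fume hood with caps loose, and never store the mixture sealed. Leave for an hour or overnight, then heat at 65 °C for two hours, until clear. If residue persists, add fresh acid and heat longer.

Make up to 10 mL with 1% HCl, since gold is unstable in nitric acid alone. Match the acid in your standards, roughly 0.1 to 100 ppb, and use iridium or bismuth as internal standard. Include digestion blanks, untreated cells and a pellet spiked with particles to check recovery. Digest by Wednesday, and ask the facility about their acid limit and a thiourea rinse, because gold carries over badly.

To remove surface particles, I'd use an iodine etch. Wash live cells three times with PBS, treat with about 0.34 mM iodine and 2 mM potassium iodide in PBS for two to five minutes, then wash again and harvest. Etched cells give internalised gold, and unetched partners give the total. First confirm that the etch dissolves your particles and that cells still exclude trypan blue, since thick coatings can protect the gold.

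If etching fails, compare uptake at 37 °C and 4 °C over one or two hours. Cold largely blocks internalisation, so the difference estimates uptake, though binding can also fall. If your pellets are already frozen, report total cell-associated gold.

Run triplicates, and include cell-free wells with particles, because gold stuck to plastic can pass for uptake.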